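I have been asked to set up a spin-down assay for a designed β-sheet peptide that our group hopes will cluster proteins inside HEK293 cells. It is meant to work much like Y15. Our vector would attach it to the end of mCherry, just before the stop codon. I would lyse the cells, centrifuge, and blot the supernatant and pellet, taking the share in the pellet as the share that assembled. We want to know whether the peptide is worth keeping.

I should move the peptide to the N-terminus and measure anisotropy in cells before spinning anything. In HEK293 cells, superfolder GFP that ends in Y15 clusters weakly, although free Y15 assembles in vitro. My peptide and cargo are different, but that is good reason to start at the front and check assembly.

The pellet could mislead me too. With Y15, monomeric Azami-Green clusters while looking diffuse and staying about two-thirds soluble, whereas the tetramer forms puncta and mostly pellets. Since mCherry is a monomer, I could discard a working peptide over a faint band.

My procedure will be as follows.

1. I will clone start, complete peptide, short glycine linker, mCherry, HA, stop. Nothing requires this protein to end on the peptide, so I can skip comparing that arrangement.
2. I will also transfect untagged mCherry and a fusion with a central proline substitution to disrupt the strand, leaving some cells untransfected.
3. I will collect emission parallel and perpendicular to the excitation and remove the untransfected background from each channel.
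4. I will compute r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), with G correcting detector bias, and compare samples at similar expression. Energy transfer between close fluorophores pulls r down.
5. I will image the same cultures. An even glow with reduced r means clusters below the resolution limit. An even glow with unchanged r suggests failure and sends me back to check tag position, expression and protein integrity.
6. I will then pellet the lysates for confirmation, using co-precipitation of two differently labeled fusions to catch assemblies that remain soluble.

Should we later want visible granules, a tetramer carrying the same peptide is worth trying as a scaffold, since that works for Y15. For now, I will judge the peptide on the N-terminal fusion's anisotropy and images, with the blot as supporting evidence.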